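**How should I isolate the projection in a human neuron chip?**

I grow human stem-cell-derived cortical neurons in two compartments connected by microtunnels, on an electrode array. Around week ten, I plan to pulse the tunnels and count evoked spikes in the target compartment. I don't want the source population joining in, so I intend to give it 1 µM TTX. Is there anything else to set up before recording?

**Best answer**

Check your choice of silencer first. In dense embryonic mouse hippocampal cultures with asymmetric channels, source-side TTX eliminates roughly 90% of target responses, even against counterflow, while the target's spontaneous rate looks fine. It probably reaches the axons being pulsed. The glutamate antagonists CPP and CNQX suppress source responses and leave target spiking near baseline. That contrast mixes culture ages and scoring methods, and your cells are different, so run these conditions in one culture:

1. Record untreated.
2. Record after a sham medium exchange.
3. Record with 50 µM CPP plus CNQX in the source compartment.
4. Record with 1 µM TTX added on top.

Hold the target fluid about 2 mm higher and discard 20 minutes after each manipulation. At every stage, count both network responses and spikes 10–300 ms after each pulse, on both sides.

A target-side loss under the antagonists would point to leakage or a need for source bursts. Adopt the antagonists for your project if the responses survive until TTX goes in.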